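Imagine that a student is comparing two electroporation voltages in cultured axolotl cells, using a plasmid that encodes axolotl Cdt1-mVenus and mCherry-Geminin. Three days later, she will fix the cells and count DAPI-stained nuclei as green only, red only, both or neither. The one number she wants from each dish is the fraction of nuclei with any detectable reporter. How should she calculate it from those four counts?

Let V be the number of green-only nuclei, C the red-only nuclei, D those with both colors and U those with neither. Each nucleus belongs to exactly one class, so the total is N = V + C + D + U.

Now consider how D arises. This reporter can show both colors in cultured axolotl cells at G1/S and again from G2/M through mitosis. We can therefore write D = D₁ + D₂, with one term for each window. Labs differ on whether the second appears, so someone assigning phases would need to check mitotic colors and DNA content before equating D with G1/S.

The student, however, asks only whether a nucleus has any reporter. Her fraction is

F = (V + C + D₁ + D₂)/N = (V + C + D)/N.

Moving a nucleus from D₁ to D₂ changes neither the numerator nor the denominator. The answer is the same however the double-positives are divided, and she needs no further stain or control. She should count each double-positive once, calculate F for each dish, and compare the voltages directly.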